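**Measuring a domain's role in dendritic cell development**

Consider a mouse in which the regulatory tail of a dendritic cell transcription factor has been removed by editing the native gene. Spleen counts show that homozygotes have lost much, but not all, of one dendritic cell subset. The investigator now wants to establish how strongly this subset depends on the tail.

Such deletions can raise protein two- to threefold, letting quantity partly offset lost activity. Even strongly affected homozygotes may therefore understate the dependence. Breed deletion-over-null mice from the beginning by crossing deletion carriers with null carriers. Stain stage-matched precursors for a retained epitope, and calculate (mutant − null)/(wild type − null) from geometric mean fluorescence. Phenotype both mutant genotypes, but base the main wild-type comparison on the one scoring nearest one. This is usually deletion-over-null when homozygotes have at least double the normal protein. Evidence is limited to one factor, so check every allele.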